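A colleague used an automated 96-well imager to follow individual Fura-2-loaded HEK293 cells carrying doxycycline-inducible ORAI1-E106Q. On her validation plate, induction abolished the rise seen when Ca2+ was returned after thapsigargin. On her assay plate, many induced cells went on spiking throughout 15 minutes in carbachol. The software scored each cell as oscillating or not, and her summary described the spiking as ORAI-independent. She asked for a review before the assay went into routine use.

Add wells with no store-operated entry to the carbachol plate, and withhold the conclusion until the induced cells have been compared with them. The validation plate shows only that entry fell below what Fura-2 detects. A smaller influx can apparently still refill stores enough for spiking, whichever instrument takes the images. E106Q can leave HEK293 cells oscillating even though it largely stops HSG salivary cells, so its effect must be established in the assay itself.

1. Run uninduced, induced and zero-entry wells together in 2 mM Ca2+. For zero entry, use ORAI1/2/3 triple knockouts or 5 µM Gd3+, and expect a few spikes at most. Choose a carbachol dose at which most uninduced cells oscillate, and match expression if you compare mutants.
2. Dispense 5 µM Gd3+ onto induced cells that are still spiking, with buffer additions alongside. This is the most telling test. If Gd3+ stops them, residual entry was probably responsible. Triple knockouts should show no further inhibition.
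3. Finish with thapsigargin in wells without Gd3+, tracking the same cells to relate spiking to maximal entry.
4. Replace the binary score with three classes: oscillating (repeated spikes returning to baseline), plateau (at least 25% of the initial peak for five minutes) and nonresponding (at most one spike). Export fractions per well and frequency among oscillators. Reduced entry can turn plateaus into oscillations, so the present score could hide inhibition.
5. Where spiking runs down, repeat in fresh wells with 1 mM Gd3+, which blocks extrusion as well as entry. Restored oscillations indicate that release and reuptake are intact.

Residual influx with pore mutants is inferred rather than measured, and the evidence covers only about 15 minutes of carbachol in HEK293 cells. Repeat these controls whenever the line, agonist or duration changes. For now, the summary should say that spiking persisted while add-back was undetectable.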